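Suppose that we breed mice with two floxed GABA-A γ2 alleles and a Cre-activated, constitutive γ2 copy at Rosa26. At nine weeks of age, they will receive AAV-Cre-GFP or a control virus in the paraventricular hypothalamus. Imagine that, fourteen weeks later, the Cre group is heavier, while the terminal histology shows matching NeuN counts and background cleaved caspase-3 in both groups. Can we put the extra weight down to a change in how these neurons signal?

Yes, we can. You may remember that removing γ2 outright from this nucleus in adult mice kills neurons. Apoptosis is abundant eight weeks after injection, and tissue is visibly missing at twelve. Obesity in those animals cannot be assigned to signaling, because they also have a lesion.

But look at the genotype in front of us. The same Cre that removes the native gene switches on another copy, so these neurons still have γ2. Adult replacement of this kind increases weight without producing cleaved caspase-3 at fourteen to fifteen weeks. Our supposed histology agrees, and the normal counts rule out a substantial earlier loss that a late stain might miss.

We therefore do the ordinary analysis. Confirm the injection sites, treat each mouse as one observation, and compare weight gain between groups. The narrower claim that a lost rhythm is responsible would require γ2 protein to be constant around the clock and near native levels. Our question was only about signaling, so we report that altered signaling in surviving neurons increases body weight.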